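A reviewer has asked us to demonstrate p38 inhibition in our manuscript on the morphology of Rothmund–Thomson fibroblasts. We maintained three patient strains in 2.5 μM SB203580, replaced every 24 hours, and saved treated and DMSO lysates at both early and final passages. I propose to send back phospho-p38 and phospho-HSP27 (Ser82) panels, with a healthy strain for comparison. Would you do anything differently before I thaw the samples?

Yes, I would build the figure around total MK2. Both proposed panels could make an effective treatment look like a failure. SB203580 stops p38 from working without necessarily lowering its phosphorylation. HSP27 phosphorylation, meanwhile, may decline in your healthy strain and persist in the patients, probably through a route that bypasses MK2.

Thaw the early-passage pairs for all four strains, since senescence alters p38 activation unpredictably. Use a gel that separates 45–50 kDa cleanly, with a loading control outside that window. Include a lysate from cells given 30 μM anisomycin for 45 minutes, with and without phosphatase, to identify phosphorylated MK2.

What the reviewer needs to see is an MK2 doublet in each DMSO lane that is reduced to its lower band by treatment. This shows that p38 has stopped activating its own substrate. A DMSO lane lacking the doublet is uninformative, while a shift that survives treatment means you should investigate dosing.

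Show phosphorylated and total HSP27 as secondary panels. Describe any disagreement strain by strain, since its generality and mechanism are not established.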